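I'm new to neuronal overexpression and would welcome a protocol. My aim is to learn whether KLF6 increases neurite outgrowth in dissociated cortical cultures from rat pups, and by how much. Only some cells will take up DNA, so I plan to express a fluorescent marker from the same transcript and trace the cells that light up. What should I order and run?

Order untagged, wildtype KLF6 in a CMV vector, and put the marker on its own plasmid. This is the choice that matters most. Untagged KLF6 makes neurites roughly a third longer, whereas KLF6 followed by T2A-mCherry does less and may seem inactive. Plan on losing most of the benefit with that construct, though the size of the loss is poorly documented. No cause has been established, and a glowing cell doesn't prove full activity.

Transfect postnatal day 7 neurons, because the gain is clear then and isn't at day 3. Mix one part EGFP plasmid with four parts KLF6 plasmid. For the control, substitute EBFP for KLF6 in the same backbone, keeping total DNA equal. Culture for two to three days, verify raised KLF6 in green cells by immunostaining, and compare their lengths with the control's.

It isn't established whether IRES or marker-first designs avoid the loss. Any linked version would have to beat the control and match untagged KLF6 in your hands, even if it suits a related gene. For this project, use the separate plasmids.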